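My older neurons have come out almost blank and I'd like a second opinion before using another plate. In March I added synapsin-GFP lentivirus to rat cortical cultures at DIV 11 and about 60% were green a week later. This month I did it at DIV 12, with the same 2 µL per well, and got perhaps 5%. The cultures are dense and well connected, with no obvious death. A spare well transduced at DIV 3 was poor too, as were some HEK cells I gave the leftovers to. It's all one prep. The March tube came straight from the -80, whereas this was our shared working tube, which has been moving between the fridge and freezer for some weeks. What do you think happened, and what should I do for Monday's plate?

The working tube has almost certainly lost its titre. Lentivirus loses infectivity with each thaw and over days in the fridge, and the poor results in DIV 3 neurons and HEK cells show that culture age isn't the explanation. Synapsin is weak in HEK cells anyway, so the young neurons are your stronger evidence.

On Monday, use an untouched aliquot from the -80. Thaw it on ice, mix gently and add the same 2 µL per well that worked in March. If you can spare the wells, give one 4 µL of fresh virus and another 2 µL from the old tube, then score at a week as before. That confirms the diagnosis without delaying the experiment. If the fresh aliquot is also poor, suspect the stored stock and replace the prep.

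If the shared tube is all that's left, I'd save the plate for something else or borrow some virus. Going from 60% to 5% implies a loss of more than tenfold, so you'd need roughly 35 µL per well to compensate, with uncertain results and possible toxicity.

When you open the next tube, split the remainder into single-use aliquots of 5 to 10 µL and return them to the -80, allowing for a modest loss from that refreeze. Warn the others using the shared tube, too, as their recent transductions may be affected.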